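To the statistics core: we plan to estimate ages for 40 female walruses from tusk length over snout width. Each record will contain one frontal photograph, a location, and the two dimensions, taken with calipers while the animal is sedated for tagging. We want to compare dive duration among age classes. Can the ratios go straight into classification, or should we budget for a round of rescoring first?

One image per animal alongside a length ratio did make us pause. When dimensions are read off a picture, anything angled toward the lens loses apparent length. Tusks measured that way tend to put walruses in classes that are too young, and rescoring from other frames is worthwhile.

That error arises in projecting a solid object onto a flat image, however, and your numbers never pass through one. Calipers span the same distance however the head is lying.

You needn't budget for rescoring. Divide the caliper lengths by the widths, apply the standard width thresholds, and send us the estimated classes with the dive records.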